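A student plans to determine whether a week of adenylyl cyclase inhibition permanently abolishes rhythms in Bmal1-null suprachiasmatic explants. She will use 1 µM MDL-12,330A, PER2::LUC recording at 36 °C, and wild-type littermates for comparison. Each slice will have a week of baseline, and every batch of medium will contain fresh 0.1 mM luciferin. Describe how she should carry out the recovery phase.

Substrate exhaustion might seem the main threat, but fresh luciferin arrives with each batch of medium.

The harder matter is that permanence will be inferred from a failure to resume. Such a failure shows only that the chosen procedure was insufficient, and a procedure sufficient for healthy tissue may fall short in a mutant. If she simply replaced the medium and waited, cycling littermates beside arrhythmic nulls would suggest permanent damage, and she would underestimate recovery.

After prolonged MDL-12,330A, most null explants restart only following a second washout, whereas wild types restart after the first. This is an observation with no established mechanism.

She should transfer each insert to 1.2 mL of warm, drug-free medium and record for three to seven days, discounting any lone peak. She should then repeat the transfer and record for at least another week, handling wild-type and vehicle slices identically. Recovery means repeated peaks comparable to the slice's baseline, without requiring a steady 24-hour period. She should report the fraction recovering after each washout before judging whether suppression persists.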